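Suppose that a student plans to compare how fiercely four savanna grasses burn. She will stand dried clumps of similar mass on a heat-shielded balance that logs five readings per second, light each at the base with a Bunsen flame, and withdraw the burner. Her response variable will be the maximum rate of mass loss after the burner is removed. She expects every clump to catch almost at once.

Question 1. When does immediate ignition spoil a comparison of grasses?

It does so when the time to first flame is the quantity being compared. Leaves dropped on a 500 W epiradiator disc light instantly, for example, so their delays are measured on wire mesh 1 cm above it, where they last about one to four seconds.

Question 2. Does this student need to slow ignition down?

No. Her response comes entirely from the burning that follows ignition. A clump that catches at once still gives a complete mass-loss curve, and the length of the wait beforehand appears nowhere in her calculation. Direct lighting suits her purpose.

Question 3. How should she obtain and compare the rates?

She should apply the burner at the same position for the same time, keep airflow constant and randomise the order. For each clump, she should fit slopes of mass against time over a moving window of fixed length, starting after burner removal, and report the steepest decline in grams per second. She should then compare species with clumps as replicates, lighting every one with the Bunsen flame as planned.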